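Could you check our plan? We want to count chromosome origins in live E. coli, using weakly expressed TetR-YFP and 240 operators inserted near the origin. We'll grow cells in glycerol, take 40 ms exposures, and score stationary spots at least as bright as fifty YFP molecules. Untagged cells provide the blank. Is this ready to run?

Your blank lacks the fluorophore as well as the binding protein, and such comparisons can credit binding with whatever the label does alone. That matters when the label's own signal can pass for the real thing. In faint-spot counting, unfused fluorescent protein can give apparently fixed foci in about 30% of cells. Labs differ on this, so anyone scoring spots of a few molecules should check a fluorophore-only strain.

Your threshold is fifty molecules, though. Those faint background spots fall far below it, while a loaded array gathers enough YFP to clear it. Go ahead with the untagged blank, hold the threshold constant, and report the qualifying spots per cell.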